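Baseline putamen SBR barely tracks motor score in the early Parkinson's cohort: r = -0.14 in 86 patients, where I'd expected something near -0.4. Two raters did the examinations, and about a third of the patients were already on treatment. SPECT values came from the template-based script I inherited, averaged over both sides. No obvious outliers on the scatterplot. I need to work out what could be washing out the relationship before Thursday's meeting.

My best bet is that treatment and bilateral averaging are diluting a modest relationship. I also shouldn't overread the gap: the 95% interval for my r is roughly -0.34 to 0.07, so -0.4 looks unlikely here, but -0.3 is plausible, especially with the narrow severity range of an early cohort.

I'll check treatment first, because medication lowers motor scores without a matching change in SBR. That means plotting the roughly 57 untreated patients separately and using OFF scores for the rest where available. Next I'll pair each putamen with contralateral bradykinesia plus rigidity, leaving out tremor, which tracks binding poorly. The more affected putamen may already be near its floor, so the less affected side could correlate better.

Then I'll compare the raters' score distributions and fit one regression with SBR, age, disease duration, treatment and rater, using a patient random effect if I include both sides.

For the script, I'll verify subject IDs and left-right orientation, then inspect about 15 overlays, including the lowest SBRs, since faint putamina can misregister to a healthy template. If placement is poor, I'll rerun with a patient-appropriate template or manually positioned regions. If the script averages a fixed number of hottest voxels after affine registration, I'll also add the affine determinant to the regression, since small heads get oversized striata and inflated SBRs, though that would probably explain little of the gap.

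On Thursday I'll show the original result alongside these checks, labeled exploratory and with confidence intervals. If none changes it, I'll report a weak association, which is credible in early disease.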